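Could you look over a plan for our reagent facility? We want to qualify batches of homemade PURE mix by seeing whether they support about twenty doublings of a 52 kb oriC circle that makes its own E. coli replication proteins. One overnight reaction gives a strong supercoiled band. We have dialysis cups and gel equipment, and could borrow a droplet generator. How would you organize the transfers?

Use your dialysis cups, with 8% (w/v) dextran 200,000 in the reaction and the surrounding buffer every time. The usual argument for droplets is that small circles exploit communal proteins and outrun the large one. However, they have to exist first. With clean stock, they probably come from DNA breaking and rejoining in the cup, and dextran can hold them back over a short series. Omitting it could make you reject a good batch.

Seed 10 µl at 50 pM and shake for nine hours at 37°C against 150 µl, using a 6–8 kDa cutoff. Dilute a sample fivefold into replication buffer containing supercoiling and repair enzymes and RNase A. After 15 minutes at 37°C, quantify the supercoiled band against standards on 0.5% agarose.

Output over input gives your next dilution factor. Add up its log2 values until you reach twenty.

The evidence is narrow and may not extend to your mix. First take a trusted batch through three or more rounds with and without dextran, watching for lower bands, and sequence the endpoint.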